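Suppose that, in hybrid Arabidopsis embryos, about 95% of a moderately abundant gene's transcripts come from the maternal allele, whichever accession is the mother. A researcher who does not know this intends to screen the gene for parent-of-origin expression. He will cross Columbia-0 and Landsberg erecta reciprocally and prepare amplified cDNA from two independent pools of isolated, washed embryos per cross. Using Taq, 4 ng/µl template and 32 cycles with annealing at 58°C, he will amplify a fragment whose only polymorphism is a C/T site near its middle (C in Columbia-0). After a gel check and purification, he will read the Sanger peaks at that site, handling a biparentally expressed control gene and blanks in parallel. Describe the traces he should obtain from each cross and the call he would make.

If I imagine him getting the wrong answer despite clean blanks and a good control gene, I first suspect something peculiar to this amplicon, which the control couldn't reveal. Could PCR or sequencing favour one allele? The only difference is a central C/T, so both primers match both templates, and the products have the same length and almost the same stability. Sanger peak heights do vary with base and context, but hardly enough. Turning 19:1 into an even trace would take a nineteenfold bias, whereas even a twofold bias leaves about 90% maternal signal in one cross and 97% in the other. An accession bias would also favour the same base in both crosses, so it couldn't imitate a reciprocal switch.

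Next I wonder about random allele loss while amplifying tiny samples. That is a concern for rare transcripts, but this one is moderately abundant, the embryos are pooled, and he has two independent pools per cross. Losing the dominant allele is very unlikely.

Seed-coat RNA could also escape a control gene and create apparent maternal expression. Here, though, the embryos are washed and the transcript really is 95% maternal, so a little carryover would only shrink an already tiny paternal peak. It wouldn't change his call.

I therefore expect a dominant C peak in both pools with Columbia-0 as mother, and a dominant T peak in both with Landsberg erecta as mother. The paternal base, at about 5%, will be a small bump or lost in the baseline. The control should show both peaks in both crosses, and the blanks no product. He would correctly call the gene maternally expressed, meaning strongly maternally biased, although these traces couldn't distinguish 95% from complete paternal silence.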